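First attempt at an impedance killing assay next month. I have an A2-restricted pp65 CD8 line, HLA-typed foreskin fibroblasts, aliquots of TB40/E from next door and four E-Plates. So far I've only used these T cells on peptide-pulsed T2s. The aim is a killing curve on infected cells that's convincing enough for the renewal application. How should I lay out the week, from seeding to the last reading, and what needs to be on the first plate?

I'd use plate one as a pilot, adding T cells early, while virion pp65 is presented and before HLA-A2 falls. TB40 strains supply less pp65 than AD169, and T cells first added at 48 hours may see nothing. This varies between labs, so check it with your line.

On Monday, blank with medium and seed 10,000 A2-positive fibroblasts per well (96-well format), letting them settle for 30 minutes at room temperature. On Tuesday, infect at MOI 1 and 3, wash after two hours, and add T cells straight away at 1:1 and 5:1. Normalise just before addition and read every 15 minutes until Friday.

Run mock, infected and peptide-pulsed (1 µM, washed) targets in triplicate, each with and without T cells, plus T cells alone and Triton lysis. Borrow AD169 as an infected positive control if you can. CMV itself shifts impedance, so calculate killing against infected-only wells. Stain a parallel plate for IE-1 on Wednesday.

If only positive controls die, raise the MOI or pretreat with IFN-gamma, though neither is a sure rescue. Then repeat the best condition three times, adding infected A2-negative fibroblasts.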